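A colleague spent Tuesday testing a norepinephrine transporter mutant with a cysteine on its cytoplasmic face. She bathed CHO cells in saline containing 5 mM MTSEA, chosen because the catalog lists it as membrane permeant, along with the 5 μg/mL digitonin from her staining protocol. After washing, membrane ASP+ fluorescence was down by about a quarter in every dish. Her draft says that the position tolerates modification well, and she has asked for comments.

The draft assumes that every transporter reacted, which these dishes cannot establish. Completely disabling a quarter of the transporters would produce the same images. The catalog description does not guarantee that enough MTSEA reaches the cytoplasm, even at 5 mM, and a consistent barrier gives consistent replicates.

She should vary digitonin from zero to above 25 μg/mL and, at each level, apply 1 μM to 5 mM MTSEA for five minutes. After washing, she should measure ASP+ at the membrane alone, subtract the signal remaining with a saturating blocker, and express the result relative to cells that received equal detergent without reagent.

Her working dose is the lowest at which inhibition stops deepening, provided the detergent-only cells still show good membrane binding. Loss of dye accumulation inside those cells would support successful permeabilization. At that dose, the parent lacking the cysteine should react far more slowly.

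If inhibition approaches completion, the apparent tolerance came from poor access. If it stays partial as both detergent and reagent rise, her interpretation becomes reasonable.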